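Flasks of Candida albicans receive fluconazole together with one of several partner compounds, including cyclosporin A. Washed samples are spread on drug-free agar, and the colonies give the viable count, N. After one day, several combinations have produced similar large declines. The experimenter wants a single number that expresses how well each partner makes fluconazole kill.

Each count reflects both death and multiplication. Define the fall as D = log₁₀(N₀/lowest N) and the subsequent recovery by 72 h as R = log₁₀(N₇₂/lowest N). Lasting kill is then D − R = log₁₀(N₀/N₇₂).

An early slope omits R, which can be large with cyclosporin and negligible with an equally fast partner. Therefore, keep plating through 72 h and rank by log₁₀(N₀/N₇₂), calling three logs fungicidal and treating undetectable counts as ties. Evidence on which partners allow recovery is limited, so check R against your replicate variation.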